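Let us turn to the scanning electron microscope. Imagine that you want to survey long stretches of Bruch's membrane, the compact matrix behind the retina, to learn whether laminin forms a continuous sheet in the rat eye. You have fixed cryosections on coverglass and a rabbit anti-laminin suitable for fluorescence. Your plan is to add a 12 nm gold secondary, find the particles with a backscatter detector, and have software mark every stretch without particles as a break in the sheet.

Your software assumes that wherever there is protein, there will be gold. In mouse kidney cryosections, that assumption fails. A rabbit antibody to the C-terminal end of agrin, with a 12 nm gold secondary, marks the glomerular basement membrane very sparsely, yet fluorescence finds agrin easily. Put an unlabeled bridging antibody between primary and gold, and two layers appear.

Whether laminin in the eye behaves that way is unsettled. If it does, you will map breaks that do not exist, and no detector can find gold that never bound. So run a pilot.

Take adjacent sections, about 200 nm thick, for four conditions: with and without a bridge, each with and without primary. Thaw them and work at room temperature. Refix in 4% paraformaldehyde for 20 minutes, wash, and quench in phosphate-buffered saline containing 50 mM glycine. Block in that saline with 2% IgG-free bovine serum albumin overnight at 4°C. Please use no goat serum, because one of your conjugates binds goat IgG.

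The primary goes on in blocker for a second night at 4°C. Wash three times, 20 minutes apiece. Now give the bridged sections plain goat anti-rabbit IgG. Try your fluorescent secondary's concentration for two to three hours before titrating, and wash again. Those sections get anti-goat gold and the others get anti-rabbit gold, both 12 nm, at 1:15 in blocker for two hours. Wash three times for 10 minutes, fix in 2% glutaraldehyde, and prepare them for scanning.

Then count particles per micrometer of membrane. If neither method beats its control, try each conjugate on an exposed antigen, with a rabbit primary and the bridge where needed. Replace whatever fails. If everything works there, verify your anti-laminin by fluorescence and try smaller particles. If the unbridged pattern is clear, survey without the bridge. If only the bridged pattern is clear, bridge the whole survey.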